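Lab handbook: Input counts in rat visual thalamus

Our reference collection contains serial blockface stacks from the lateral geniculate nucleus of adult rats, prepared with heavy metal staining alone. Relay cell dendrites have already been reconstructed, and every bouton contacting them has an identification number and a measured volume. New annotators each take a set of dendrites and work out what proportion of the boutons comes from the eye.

1. Score mitochondria through consecutive sections as pale, dark, ambiguous or absent. Include small boutons, because a size cutoff discards retinal candidates. Keep boutons lacking mitochondria in the total, and inspect their axons.
2. Search the entire surface of each pale or ambiguous bouton. If it receives synapses as well as making them, classify it as F2, an interneuron dendritic terminal. This step matters most, because F2 boutons can match retinal boutons in both size and pallor, inflating the count.
3. Trace the rest, since an incoming synapse can be missed. A parent dendrite with presynaptic sites indicates an interneuron. An axon with consistently pale mitochondria supports retinal origin. Unclear cases remain unresolved.
4. Report a putative retinal fraction of R/N to (R+U)/N, for R passing, U unresolved and N total boutons. This shows classification uncertainty only. Separate branch orders and dendrite types, because their inputs can differ.
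5. Record how many pale boutons proved to be F2. The evidence comes from limited mouse material and labs disagree, so this tally checks whether the problem affects our rats.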